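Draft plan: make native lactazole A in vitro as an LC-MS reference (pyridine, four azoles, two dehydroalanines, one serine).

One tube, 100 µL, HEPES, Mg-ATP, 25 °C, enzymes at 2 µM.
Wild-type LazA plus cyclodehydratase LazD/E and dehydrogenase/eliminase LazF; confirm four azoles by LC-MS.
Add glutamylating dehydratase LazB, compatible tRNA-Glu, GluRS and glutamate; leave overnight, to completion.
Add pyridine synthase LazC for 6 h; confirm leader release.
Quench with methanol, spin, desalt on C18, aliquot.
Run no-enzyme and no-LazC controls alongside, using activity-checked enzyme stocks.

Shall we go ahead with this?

The serines in the LazA core have several different fates. Besides contributing to the azoles, two must become the dehydroalanines that form the pyridine, two must remain as dehydroalanines, and one must survive untouched. Native lactazole A therefore requires exactly four glutamylation and elimination events on a peptide that offers a fifth site.

In the first incubation, LazD/E makes azolines and LazF oxidises them. Waiting for four azoles assumes that none depends on a neighbouring dehydration, although the LC-MS check would at least reveal a stall. Next, LazB glutamylates serines and LazF eliminates the glutamate. Compatible tRNA, GluRS and checked stocks make poor activity unlikely. The greater risk comes once the correct intermediate has formed. With LazC present, it could be cyclised promptly, losing the leader that recruits the modifying enzymes. In this draft it sits overnight with its leader attached, beside active dehydratase and continually recharged tRNA. Even slow reaction at the remaining serine could then convert much of it to another dehydroalanine, so completion may mean going past the desired intermediate.

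LazC cannot put that water back, and it may well cyclise the overdehydrated peptide. Leader release would then look successful while the product was 18.011 Da too light. Neither control would establish its identity, since both should lack macrocycle whichever version forms. Methanol precipitation and C18 desalting would carry both versions into the aliquots. The extent of overreaction is uncertain, but staging the additions invites it and offers little benefit when only the final compound is wanted.

Change the order before going ahead: add LazC from the start, together with the other enzymes and the tRNA charging system, so that the correct intermediate can be captured as it appears. Before aliquoting, identify the macrocycle itself by accurate mass and fragmentation, looking specifically for the species one water lighter. If the native product is clean, aliquot it; if both are present, isolate the native peak by HPLC for use as the reference.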